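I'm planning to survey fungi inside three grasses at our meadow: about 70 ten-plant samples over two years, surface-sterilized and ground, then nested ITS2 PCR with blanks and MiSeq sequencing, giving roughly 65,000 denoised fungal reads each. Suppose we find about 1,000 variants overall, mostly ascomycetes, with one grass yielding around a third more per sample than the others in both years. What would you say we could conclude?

With richness, I first wonder whether the sampling goes deep enough to find most of what is there. At 65,000 reads, a variant making up just 0.01% of a sample's amplicons should appear six or seven times, and with 1,000 variants in the entire survey, each sample probably holds a few hundred at most. You also have about 700 plants, in roughly 23 samples per grass. More plants would add some rare variants, but for undersampling to create the difference, you would have to miss much more in two grasses than in the third, at similar depth, in both years. That is unlikely, and the usual rarefaction curves will let you show your coverage.

So I'd conclude that these grasses host a diverse, ascomycete-dominated internal fungal community, with about 1,000 ITS2 variants detected, and that one grass consistently carries around a third more variants per sample at this meadow. Report each grass's mean and confidence interval by year, at equal read depth. Seeing the same ranking twice makes that host difference your strongest finding.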